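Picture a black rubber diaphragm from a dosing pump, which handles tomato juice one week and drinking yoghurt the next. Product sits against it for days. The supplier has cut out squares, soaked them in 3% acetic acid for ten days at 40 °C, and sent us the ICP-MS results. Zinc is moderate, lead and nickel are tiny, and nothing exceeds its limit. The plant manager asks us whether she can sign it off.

Most of you would say yes, because you learned that acid dissolves metals. With elastomers, that instinct can let a failing part through. Acid usually does win for zinc and aluminium. For lead or nickel, however, 50% ethanol, our usual substitute for dairy foods, can win by a long way, sometimes by two orders of magnitude for lead. Other rubbers go the opposite way, and you cannot tell which kind you have from the acid figures.

So we ask for both liquids. Put separate replicate squares into each, at 2 mL for every square centimetre, counting the cut edges. Leave them ten days at 40 °C, and resist stopping after one, because lead may emerge late. Give each liquid its own blanks so that contamination cannot fool you. Now write the results in two columns, circle the bigger number for each element, and hold that against the limit.

We still do not know how faithfully ethanol imitates dairy products here, so verify a costly failure in the yoghurt. Today, our manager can sign for the tomato juice only.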